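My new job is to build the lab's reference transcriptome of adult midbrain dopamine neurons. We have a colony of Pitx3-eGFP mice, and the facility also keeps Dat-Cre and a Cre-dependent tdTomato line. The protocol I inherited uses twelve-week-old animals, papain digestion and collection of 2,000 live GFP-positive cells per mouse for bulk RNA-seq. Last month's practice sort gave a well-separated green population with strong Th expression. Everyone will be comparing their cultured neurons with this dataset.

A Pitx3-eGFP sort contains more than dopamine neurons, and its proportions can be far from those in the brain. The reporter also marks mostly medial Dat-low cells, roughly half of them non-dopaminergic. They make up around a tenth of labelled cells in tissue but can exceed half after isolation. A quarter of my reference could therefore be the wrong neurons, and I cannot remove them from bulk reads. The strong Th signal would appear either way.

1. I will define the target as classical Dat-high neurons and state that this leaves out Th-positive, Dat-low subtypes.

2. I will count GFP, TH and Slc6a3 overlap in twelve-week-old sections across the midbrain, making sure to include the midline.

3. The biggest improvement will come from breeding in Dat-Cre and tdTomato. After gating on scatter, singlets and live nucleated cells, I will require both green and red. Tighter viability gates would not help, because the unwanted cells are healthy.

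4. If breeding is impossible, I will index-sort and sequence single cells, summing counts per mouse from clusters with Th, Slc18a2 and Slc6a3 together. Dat-low clusters will stay separate, and I will gate on GFP brightness only if the index data justify it.

5. I will validate the sort cell by cell in an aliquot, looking for Th-negative cells with Nxph4 and Slc17a6, or Gad2 and Slc32a1. The absence of Th matters, since some dopamine neurons share those markers.

6. I will compare each group's sorted fraction, s, with its tissue fraction, t, using [s/(1−s)]/[t/(1−t)]. If t were 0.1 and s were 0.5, that group's relative recovery would be nine. Evidence for the size of this bias is thin, so I need my own counts.

7. I will take abundances from the sections and weight subtype profiles accordingly. Severe losses would make me consider nuclei, which would need the same comparison.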